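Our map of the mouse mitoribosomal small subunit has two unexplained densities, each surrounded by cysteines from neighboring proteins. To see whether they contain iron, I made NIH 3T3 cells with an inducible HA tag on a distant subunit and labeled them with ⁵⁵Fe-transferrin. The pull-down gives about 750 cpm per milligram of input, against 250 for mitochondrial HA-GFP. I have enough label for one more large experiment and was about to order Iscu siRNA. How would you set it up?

The customary control is to silence Iscu and expect fewer counts, but the cells then accumulate mitochondrial iron, which probably aggregates and follows the resin. If your background tripled to 750, complete cluster loss would look like no change, and the counts could even climb. Subtracting a knockdown-matched GFP sample is not a validated fix.

Order siRNAs against the cysteine-donating proteins at both sites instead, since removing these should leave iron regulation undisturbed. Run the bait and HA-GFP lines with targeting and control siRNAs. Transfect twice, three days apart, adding label on day three, inducing on day four and harvesting on day six.

First compare lysate ⁵⁵Fe per milligram, which must be similar throughout. Then see whether bait counts move from 750 toward 250. Blot the eluates for the bait and other ribosomal proteins, because a particle that falls apart also loses counts. With those checks, a drop supports specific iron binding, while cluster type must come from structure or spectroscopy.

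Support for this approach is thin, and labs disagree. A small Iscu pilot measuring lysate iron and GFP counts would show how your cells behave.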